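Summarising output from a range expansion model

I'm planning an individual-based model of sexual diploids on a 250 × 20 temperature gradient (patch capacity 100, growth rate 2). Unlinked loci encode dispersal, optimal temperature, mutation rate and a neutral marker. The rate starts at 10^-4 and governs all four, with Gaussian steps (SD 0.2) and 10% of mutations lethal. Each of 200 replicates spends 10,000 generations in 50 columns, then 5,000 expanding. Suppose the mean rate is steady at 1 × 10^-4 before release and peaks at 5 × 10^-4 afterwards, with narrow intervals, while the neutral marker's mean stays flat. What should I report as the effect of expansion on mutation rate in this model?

Let's ask whether the mean could rise without selection. The rate locus controls its own mutation, and if the steps act on its exponent, as an SD of 0.2 implies, symmetric changes raise the arithmetic mean. A flat neutral marker would not expose that bias, because its mean is expected to stay flat anyway.

So we size it. At 10^-4, a lineage collects about 0.5 mutations in 5,000 generations, giving a variance of roughly 0.02 in log10 rate. That inflates the mean by about 5%, with a little more from self-acceleration, whereas we need 400%. We also have 10,000 generations before release with no upward creep.

Next we consider alleles surfing at the front. Surfing can carry a high-rate allele to prominence in one run, but it favours low-rate alleles equally. It cannot plausibly produce a fivefold rise with narrow intervals across 200 replicates. Indirect selection can, because high-rate alleles generate useful temperature and dispersal variants. Although the loci are unlinked, small, related populations at the front can preserve those associations, and the lethal cost is only of order 10^-4 to 10^-3 per individual.

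We should report that expansion along this gradient raised the mean mutation rate about fivefold at its peak, from 1 × 10^-4 to 5 × 10^-4, consistent with indirect selection. We should give the interval, the peak's timing and how the mean was calculated, without presenting the peak as a new equilibrium or extending it to expansion without a gradient.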